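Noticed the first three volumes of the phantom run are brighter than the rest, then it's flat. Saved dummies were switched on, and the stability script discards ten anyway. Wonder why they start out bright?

That's the normal approach to steady state, and you're seeing it because the dummies were saved. Before the run, the phantom's longitudinal magnetisation is fully relaxed, so the first excitation gives the largest signal. The TR is too short for complete T1 recovery, so the next pulses each start with a little less, until the recovery between pulses balances what each pulse takes away. From then on the signal is flat.

How long that takes depends on T1, TR and flip angle. A longer T1 or shorter TR makes the initial drop larger, while a smaller flip angle makes it shallower but slower to settle. Three volumes is entirely ordinary. The same thing happens in people, most visibly in CSF because of its long T1, but the scanner usually throws those volumes away before you see them.

Nothing needs fixing. Discarding ten leaves a comfortable margin, so your stability numbers are unaffected. If you ever switch to a much shorter TR or a different phantom, just glance at the mean signal plot to confirm that it has levelled off before volume eleven.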